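Histone H1 loses only about 2 kDa from its tail when short, blunt DNA activates the protease SPRTN. The shortened protein can run with intact H1 on a gel, so the band persists and the DNA seems to do nothing. A dye on the tail's tip exposes the cut.

Likewise, the fungus Trichoderma can make a compound that travels with the hormone auxin on a chromatography plate. Its staining colour and its response to auxin's precursor show it to be something else. In both cases, distance travelled is too little information to identify a molecule.

**Worked case**

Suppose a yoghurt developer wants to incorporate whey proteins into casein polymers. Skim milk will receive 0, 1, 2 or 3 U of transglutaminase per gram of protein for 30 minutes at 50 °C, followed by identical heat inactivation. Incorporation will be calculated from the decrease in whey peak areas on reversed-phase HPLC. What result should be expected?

Here too, a reaction creates relatives of the substance being measured, and any that travel with it will be counted as unreacted. The whey peak corresponds to the H1 band, although the intruder may be a different substance, such as linked casein, as on the fungal plate. Expect little apparent incorporation, or even a negative value. A useful treatment could be discarded.

After transglutaminase treatment, whey peaks can enlarge while whey monomers disappear, probably because cross-linked products elute with them. An undiminished peak therefore needs testing by another separation principle. Run all four doses on a non-reducing 4–20% SDS gel with milk protein standards, and quantify monomer loss by calibrated densitometry. Fading with dose demonstrates modification, although it does not identify casein as the partner.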